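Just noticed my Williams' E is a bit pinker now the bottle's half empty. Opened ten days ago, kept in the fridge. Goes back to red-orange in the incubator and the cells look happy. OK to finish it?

Yes, it's fine to finish. Williams' E is buffered with bicarbonate, and as the bottle empties, more CO2 escapes into the headspace, so the pH rises and the phenol red turns pinker. The return to red-orange in the incubator shows that it's re-equilibrating as it should.

For the rest of the bottle:

1. Keep it tightly capped, cold and dark, and warm only what you need that day.
2. For sensitive cells, give that aliquot about 30 minutes in the incubator in a vented flask before feeding.
3. If you've added supplements, go by their shelf life, typically two to four weeks once mixed.

I'd only discard it early if it turns cloudy, develops a precipitate or stops returning to its normal colour under CO2.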